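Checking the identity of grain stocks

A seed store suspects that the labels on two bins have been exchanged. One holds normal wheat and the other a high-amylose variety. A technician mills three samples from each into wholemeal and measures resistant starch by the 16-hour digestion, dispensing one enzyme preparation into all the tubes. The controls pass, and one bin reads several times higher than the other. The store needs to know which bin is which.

Correct each result for moisture, calculate the mean and spread for each bin, and confirm that the two groups are well separated. Then identify the higher bin as the high-amylose wheat. Amylose-rich starch resists digestion more strongly, and the straightforward reading is sound.

Wholemeal comparisons need more care when samples have been digested with different lots of pancreatic α-amylase. The lot alone can change a result about twofold without noticeably affecting kit controls or purified starch. Because flours respond unequally, a second lot is also needed before claiming a particular fold difference, even from a single run. An apparent gap between two high-amylose wheats, for example, may largely disappear with another lot.

Neither circumstance applies to these bins. Every tube received the same enzyme preparation, so a change of lot cannot have produced the gap. The store also needs only the direction of the contrast between normal and high-amylose wheat, which is large enough to survive the known shifts. Record the enzyme lot with the results, correct the labels if necessary, and release the grain.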